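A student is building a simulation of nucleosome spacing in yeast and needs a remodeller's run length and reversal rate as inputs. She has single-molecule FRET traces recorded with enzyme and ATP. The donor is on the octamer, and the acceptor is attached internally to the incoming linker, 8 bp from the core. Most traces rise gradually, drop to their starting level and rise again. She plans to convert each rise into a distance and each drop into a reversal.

**1. What must she test before these events become model parameters?**

She must test whether her labelled substrate slides normally. The acceptor has to enter the tightly wrapped core, where it may impede movement and make DNA slip back. Her run length would then describe the label's effect.

She should run native-gel sliding reactions on the exact imaging construct alongside unlabelled and exit-labelled nucleosomes, with identical linkers and conditions. She then compares product positions and calculates:

Fraction shifted = product intensity / total nucleosome intensity.

Less complete sliding of the entry-labelled version points to interference. This check matters most, since support for obstruction comes from a single enzyme and label site, and findings differ among laboratories.

**2. How can she tell which features depend on the motor?**

She should record four conditions: nucleosomes alone, enzyme without nucleotide, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Binding can yield a slow rise about half as large, with resets just as common. Within one octamer labelling class, and after removing blinking and bleaching, she should compare peak heights and reset frequencies. Only the excess over the controls belongs to hydrolysis.

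She should also inspect the falls. Abrupt, repeated returns to baseline favour slipping back over travel past the donor.

**3. What can go into the simulation?**

If the label impairs sliding, these traces supply neither parameter. She can report inward movement and possibly abortive attempts. Until the controls exist, she must state both the dye and binding caveats.

Productive steps should come from an exit-side dye, with the entry linker kept long because a short one may permit only binding-sized changes. She can also change the dye or its attachment and see whether gel sliding and resets change together. Simply moving it outward settles little, since obstruction and continued travel both predict a similar, later peak. If sliding is normal and resets require ATP, reversal and passage beyond the donor both remain candidates.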